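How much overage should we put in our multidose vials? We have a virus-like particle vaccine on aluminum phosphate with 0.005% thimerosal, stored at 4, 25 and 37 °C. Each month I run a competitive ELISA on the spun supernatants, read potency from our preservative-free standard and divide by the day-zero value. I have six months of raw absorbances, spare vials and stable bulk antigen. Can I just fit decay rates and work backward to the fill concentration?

Recalculate the potencies first, because your overage could come out too small. Dissolved thimerosal follows the antibody onto the coated plate, where it can reduce the upper plateau and change the steepness, apparently by affecting a reagent. Weak color then passes for extra antigen. The size of that error is unknown, and day-zero division need not remove it.

Use unstressed vaccine of exactly your composition, thimerosal included, diluted alongside the samples. Fit its absorbance against nominal concentration with a four-parameter logistic. Hold that top, bottom and slope for the stored vials, check the fit, and take 100 × reference EC50/sample EC50 as percent remaining.

For old runs, your 4 °C vials can serve, although any decay in them makes losses look smaller. From now on, consider formulating a fresh reference from bulk each assay day, adding thimerosal at a fixed interval before testing. That extension is untested, so verify recovery with known dilutions. Also carry an unpreserved arm with its own reference, plus placebo dilutions, because matching hides immediate preservative damage.

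Then fit your rates and set the overage.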